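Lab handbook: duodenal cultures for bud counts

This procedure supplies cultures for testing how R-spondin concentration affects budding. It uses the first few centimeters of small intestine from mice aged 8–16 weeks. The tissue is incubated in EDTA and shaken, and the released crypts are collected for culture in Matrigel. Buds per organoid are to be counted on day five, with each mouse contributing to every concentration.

1. Confirm which fraction you are plating, since this determines the format. A collagenase/dispase digest of the tissue remaining after EDTA treatment reportedly gives spheroids in domes from just a third or so of mice. That fraction needs an hour at 37°C in liquid on set Matrigel, removal of the medium and loose material, and then a gel cover. This procedure uses the released crypts, which grow routinely when embedded directly.

2. Strain and gently wash the crypts. This removes villus fragments and leftover EDTA.

3. Count the crypts and resuspend them in cold Matrigel at the same density for every mouse. Cold gel stays workable, and equal density keeps crowding from distorting the bud counts.

4. Pipette ordinary domes and let them set at 37°C before adding medium, so that they stay intact. No underlay or attachment period is required.

5. Add medium with EGF, Noggin and the assigned R-spondin concentration, and refresh it every two to three days to maintain the doses. Keep the cultures in these domes and count buds on day five.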